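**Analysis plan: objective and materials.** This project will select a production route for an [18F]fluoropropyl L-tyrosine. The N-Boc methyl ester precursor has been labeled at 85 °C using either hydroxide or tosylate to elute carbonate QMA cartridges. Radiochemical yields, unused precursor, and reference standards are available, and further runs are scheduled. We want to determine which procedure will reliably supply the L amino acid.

Yield cannot reveal racemization, which we expect to be nearly complete with either eluent. After resolving a racemic standard by chiral HPLC, we will calculate precursor and product enantiomeric excess as 100 × (S − R)/(S + R). A large loss during labeling will trigger a switch to the N-trityl tert-butyl ester before any elution tuning, because protection appears to matter most. Evidence for that choice is limited, so we will repeat the measurement. Cartridges for tosylate elution will be rinsed only with water, since bicarbonate conditioning makes the eluate more basic.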